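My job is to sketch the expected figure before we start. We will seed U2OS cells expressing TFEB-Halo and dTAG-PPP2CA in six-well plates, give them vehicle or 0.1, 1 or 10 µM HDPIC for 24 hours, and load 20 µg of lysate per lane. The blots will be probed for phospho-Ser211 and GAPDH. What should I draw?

My first impulse is a phospho-band that weakens from left to right, labelled "dephosphorylation". But that label assumes that the protein stays at a constant level while we fasten a chemical to it. A signal from a modification depends both on the fraction modified and on how many molecules remain, and a binding compound can change either.

Here HDPIC bonds covalently to Halo, and GAPDH only tells me that the lanes are evenly loaded. I couldn't deduce the outcome from the design, but this pairing's behaviour is known: TFEB-Halo declines with dose and doesn't shift, even without active recruited phosphatase. The labelled fusion might be unstable, and the enzyme might be badly positioned, but neither is established. My weakening band could therefore appear on cue, with the wrong label on it.

I'll draw a band that fades at a fixed height, call it depletion, and leave the size of the loss open until we measure it. I'll add a total TFEB panel and a lambda phosphatase lane, which should run roughly 20 apparent kDa lower. Matched H118Q and dTAG-only lines go in too, and I expect fading in both.

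To get the figure we actually want, I'll propose changing the tag and keeping the enzyme. PPP2CA dephosphorylates TFEB rapidly when non-covalent BDPIC joins bromoTAG to dTAG. We should try 100 nM for two hours, and require a downward shift confined to treated cells with active phosphatase.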